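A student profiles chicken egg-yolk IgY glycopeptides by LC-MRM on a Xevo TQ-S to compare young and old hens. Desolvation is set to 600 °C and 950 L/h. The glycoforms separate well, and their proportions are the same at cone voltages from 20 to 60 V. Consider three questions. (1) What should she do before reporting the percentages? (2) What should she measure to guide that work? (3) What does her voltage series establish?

1. She should optimize desolvation temperature, gas flow and capillary voltage together in a factorial design. These settings, especially the first two, can drive sialic acid loss.

2. She should minimize F = D/(D + P) while keeping adequate signal. P is a sialylated parent's area, and D is the coeluting area of the form missing one sialic acid.

3. It establishes only that cone voltage has little effect over that range. Damage during drying could persist throughout. Evidence across peptides is thin, so she needs her own F values.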